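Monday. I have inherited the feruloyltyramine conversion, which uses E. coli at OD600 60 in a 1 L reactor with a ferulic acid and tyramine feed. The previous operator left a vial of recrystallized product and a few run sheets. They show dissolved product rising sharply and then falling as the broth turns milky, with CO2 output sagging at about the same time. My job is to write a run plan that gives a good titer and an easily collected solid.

I will let the broth supersaturate and precipitate unaided, leaving the vial shut. My instinct is to seed away that peak and spare the cells. But seeding does not prevent the sag or raise the titer, even if it helps respiration recover, and it can leave a broth that clogs the frit. Perhaps growth gets divided among many fine particles, though that is unconfirmed.

So I need pH 7, 25 °C and ferulic acid at 5 mM/h, with tyramine in 10% excess. I should expect respiration to fall by about half and come back within hours. Only a persistent fall with substrate piling up warrants action, meaning a slower feed early or harvest late.

The other thing I control is delay. I will vacuum-filter through a 16–40 µm frit the day I stop, because several days in the refrigerator would spoil filtration. Then I will wash with 40 mL of 2% HCl and dry.

The case against seeding rests on little data. If I ever need to revisit it, I will compare filtration time and recovery with an unseeded control.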